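It is easy to misread fertilised coral eggs in a sperm-permeable container as proof of mating between colonies. In hermaphrodites, a low rate can be entirely self-fertilisation, which sealed controls may miss, possibly because it starts late. Any total fed by two routes exaggerates the one it is attributed to.

**Worked case**

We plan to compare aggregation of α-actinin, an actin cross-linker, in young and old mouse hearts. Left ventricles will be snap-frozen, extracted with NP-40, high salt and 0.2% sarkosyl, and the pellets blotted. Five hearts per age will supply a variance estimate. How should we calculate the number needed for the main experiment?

There are also two routes into this pellet. Aggregation stands for mating between colonies, and normal attachment to actin for selfing. If attachment dominates, the pilot will overstate aggregates and size the experiment for the wrong quantity. That is only a suspicion in heart, but mild brain pellets of another actin binder, TRIOBP-1, can lose half their signal where aggregates are more frequent.

Settle the extraction before the numbers. Try 0.5% Triton, 1.6 M sucrose, overnight DNase I in 1 M NaCl, and two 0.5% sarkosyl washes. Adjust until actin is undetectable but a known aggregate persists. Calculate sample size from that fraction's variance or, if its bands are faint, from the proportion of hearts scored blind as positive.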